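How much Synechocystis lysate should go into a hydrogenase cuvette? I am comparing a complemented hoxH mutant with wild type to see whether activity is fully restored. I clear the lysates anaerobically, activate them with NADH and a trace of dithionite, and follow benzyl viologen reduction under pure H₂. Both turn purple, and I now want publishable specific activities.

Preparation matters before amount does. Cleared lysate can lose activity despite strictly anaerobic handling. Pass it through an anoxic desalting column, adjust to 0.5 mg protein/mL with 2.5 mM fresh reduced glutathione, and use one volume per ten of assay mix. Desalting lifts the rate, and the thiol helps sustain it. Together they can roughly double the maximum and prevent an early plateau. The gain is unverified with pure H₂ or NADH/dithionite activation, so first assay one lysate untreated, desalted, and desalted with glutathione.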